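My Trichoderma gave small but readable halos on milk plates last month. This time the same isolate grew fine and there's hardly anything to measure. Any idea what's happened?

Most likely it has overgrown its halo, which Trichoderma easily does. Check these in order.

1. Look underneath against the light. If the agar has cleared, it is still producing protease. Earlier readings may show little, so grow for 24 to 48 hours, then try seven days at 4 °C to halt growth while secreted enzyme keeps clearing. Mark the edge, as some Trichoderma spread even in the cold. If yours does, add 0.1% Triton X-100 to the medium to restrict spreading.
2. Consider whether the plates changed. Deeper agar or extra milk hides weak clearing, and glucose can repress production. Pour 15 mL plates with 1% skim milk powder and no added sugar. A known positive that also does poorly points to the medium.
3. If only your isolate fails, its inoculum may have aged or changed with subculturing. Restart from stock and use a small plug from a young margin.

If halos stay marginal, test culture filtrate in wells, where growth cannot hide them.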